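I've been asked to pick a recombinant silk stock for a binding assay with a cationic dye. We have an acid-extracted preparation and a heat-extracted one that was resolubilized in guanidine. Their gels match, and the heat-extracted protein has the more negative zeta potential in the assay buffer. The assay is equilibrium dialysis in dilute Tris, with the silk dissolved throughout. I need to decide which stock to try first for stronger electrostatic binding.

Can I trust those charge readings for this job? I would hesitate if we were salting out spheres, since acid-extracted silk can be the less negative protein yet give the more negative, higher-loading particles. That reversal happens during assembly, though, and our silk stays dissolved. The readings already describe the material the dye will meet, in the right buffer. I'll start with the more negative, heat-extracted stock, dialyze to equilibrium, and subtract the free dye concentration from the total in the protein chamber to get the bound concentration.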